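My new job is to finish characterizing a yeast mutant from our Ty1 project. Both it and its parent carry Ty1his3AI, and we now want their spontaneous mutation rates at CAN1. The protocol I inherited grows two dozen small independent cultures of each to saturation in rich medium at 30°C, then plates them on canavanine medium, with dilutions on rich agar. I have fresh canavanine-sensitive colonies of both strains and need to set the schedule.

Does saturation matter here? It would if I were counting His+ cells after Ty1 movement at 20°C. In that assay, early stationary cultures can give apparent rates some sixfold lower than growing ones, and regrowth erodes the His+ fraction with each doubling. I would then harvest in mid-exponential phase after matched doublings and plate directly.

But I am selecting for canavanine resistance. The reporter is never scored, and growth at 30°C keeps Ty1 movement low throughout. Cells that lose CAN1 function grow about as well as their neighbors in rich medium, so the usual equal-fitness assumption is reasonable. The inherited protocol stands.

I will start each culture with few enough cells that existing mutants are unlikely, let all of them reach saturation, and plate as written. From the resistant counts I will estimate m, the expected number of mutations per culture, by maximum likelihood. Dividing m by the final viable cell number gives each strain's rate, which I will report with a confidence interval.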